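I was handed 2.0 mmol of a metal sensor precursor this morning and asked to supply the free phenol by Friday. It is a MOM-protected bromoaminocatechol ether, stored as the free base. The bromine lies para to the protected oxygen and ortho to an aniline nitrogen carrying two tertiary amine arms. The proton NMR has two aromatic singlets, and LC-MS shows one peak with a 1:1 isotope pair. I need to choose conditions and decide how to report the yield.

Most people would reach for HCl in methanol, and that was my first thought too. However, the product will have a hydroxyl para to bromine and a dialkylamino group ortho to it. Both encourage protonation of the carbon bearing bromine, after which halide could remove the bromine:

ArBr + HX ⇌ ArH + BrX

With chloride, I would be making a chlorinating mixture. I could end up with the debrominated arene plus an aryl chloride that might be hard to separate. With bromide, the released halogen is Br₂, which can restore my compound. Changing the counterion therefore comes ahead of any adjustment to time or temperature, and I will use HBr.

I will dissolve the material in 20 mL of dry methanol and cool it to −60 °C. In the hood, I will add 0.60 mL of acetyl bromide, about 4 equivalents, going slowly because it generates HBr exothermically. That should suffice with three basic nitrogens. After 30 minutes cold and about 12 hours at room temperature, I will confirm conversion and evaporate under vacuum to get the hydrobromide, with no aqueous workup. I must keep chloride sources out, along with electron-rich scavengers, which could trap bromine permanently.

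Two aromatic singlets will not prove success, because the chloride would show the same pattern. I will search the crude LC-MS for an ion 44 units below the product's ⁷⁹Br ion with a 3:1 isotope pair, and for one 78 units below with no halogen pattern.

The yield has to wait for elemental or halide analysis. The aniline can be protonated along with both arms, so I may well be weighing a trihydrobromide.

The mechanism is only proposed and the precedent is narrow, so I will run 0.1 mmol tonight at the same proportions and check it before scaling the charges to the remainder.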